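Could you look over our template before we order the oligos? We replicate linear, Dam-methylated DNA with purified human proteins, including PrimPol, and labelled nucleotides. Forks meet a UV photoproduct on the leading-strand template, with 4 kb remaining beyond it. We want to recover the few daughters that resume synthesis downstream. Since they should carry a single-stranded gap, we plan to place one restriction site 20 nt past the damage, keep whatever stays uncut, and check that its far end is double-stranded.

Stagger three different unique sites from about 20 to 85 nt past the lesion. Lagging-strand daughters can resist your single cut, whereas re-priming gaps can exceed 85 nt. Digest full-length products with DpnI plus the nearest one, two or three enzymes, then run native and denaturing dimensions. Choose the shortest window that removes Okazaki fragments from the resistant band while retaining stalled and restart strands. Omit ligase so those fragments stay recognisable. Your far-end check would pass the contaminants too. These distances rest on qualitative yeast evidence, so recalibrate for PrimPol, which may restart closer.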